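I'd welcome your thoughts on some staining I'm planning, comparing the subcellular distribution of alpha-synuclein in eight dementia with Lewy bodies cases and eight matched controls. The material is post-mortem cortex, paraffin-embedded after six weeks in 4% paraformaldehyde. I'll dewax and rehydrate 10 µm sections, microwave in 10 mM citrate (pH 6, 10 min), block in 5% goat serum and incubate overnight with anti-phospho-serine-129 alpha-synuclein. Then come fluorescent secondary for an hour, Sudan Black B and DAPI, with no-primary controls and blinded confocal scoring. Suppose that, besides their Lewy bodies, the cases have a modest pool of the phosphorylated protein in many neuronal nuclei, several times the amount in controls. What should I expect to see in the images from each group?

The obvious expectation is bright Lewy bodies and neurites in the cases, plus a weaker signal over many neuronal nuclei that clearly exceeds the controls. That depends on the antibody reaching the nuclear pool, though, and six weeks in paraformaldehyde makes me doubt it will. Such long fixation extensively crosslinks proteins, and a modest amount of antigen embedded among chromatin proteins is easily masked. Ten minutes in pH 6 citrate is fairly mild retrieval for that material.

Wouldn't a severalfold difference survive, since both groups are masked alike? It would only if the remaining signal cleared the background of aged cortex, which Sudan Black reduces but doesn't abolish. Lewy bodies contain so much phosphorylated protein that exposing a small fraction is enough, so they would make the stain look successful. The diffuse nuclear pool has no such margin, and neither no-primary controls nor blinding would reveal a false negative.

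Before staining the cohort, I'd compare citrate on adjacent sections with stronger retrieval, such as pressure heating in EDTA at pH 8–9 combined with brief formic acid treatment. A phosphatase-treated section would check that any new nuclear signal is phosphate-dependent.

With the protocol as written, I'd expect clear Lewy pathology in the cases, little or none in controls, and faint, patchy or blank nuclei in both. The real nuclear difference will probably be understated or missed unless you strengthen the retrieval.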